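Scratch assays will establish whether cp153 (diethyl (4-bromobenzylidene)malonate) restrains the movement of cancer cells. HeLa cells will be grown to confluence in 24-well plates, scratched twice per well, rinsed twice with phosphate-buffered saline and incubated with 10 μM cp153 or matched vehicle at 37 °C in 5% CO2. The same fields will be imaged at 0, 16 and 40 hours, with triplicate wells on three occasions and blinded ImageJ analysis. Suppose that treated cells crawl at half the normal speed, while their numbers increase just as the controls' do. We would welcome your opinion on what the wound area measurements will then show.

Compound cp153 is a benzylidene malonate, a Michael acceptor that can react with cellular thiols, so toxicity over 40 hours is a natural thought. Dying or arrested cells would leave a wound open without any direct effect on movement. For that to explain the result, however, treated cultures would have to lose cells or fall behind in growth, and here their numbers rise just as the controls' do. Appreciable toxicity is therefore not a credible explanation. Division will help fill the gap, but it is matched between groups.

The measurements will show slower closure with cp153. At 16 hours, treated wells should retain a larger fraction of their initial wound area, having covered roughly half as much ground as controls, or somewhat more because proliferation contributes in both. At 40 hours they should still lag, although the difference will narrow if the controls have already closed, making 16 hours the better estimate of rate. The design is suitable, and the delay would correctly be read as restrained migration.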